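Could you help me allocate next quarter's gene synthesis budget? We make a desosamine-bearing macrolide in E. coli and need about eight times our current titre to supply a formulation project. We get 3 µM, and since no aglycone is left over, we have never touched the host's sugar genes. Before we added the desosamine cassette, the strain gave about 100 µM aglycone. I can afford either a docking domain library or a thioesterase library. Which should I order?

Your figures suggest that adding the cassette collapsed polyketide output, which can happen despite complete conversion. Regrow both strains side by side and divide molar glycoside plus aglycone by the older strain's aglycone. If the ratio stays near 0.03, postpone both libraries, as each probably offers under twofold.

Spend first on knocking out rmlC, wecDE and vioAB wherever present, since they divert desosamine's precursor. Leave rmlA and rmlB intact. This could bring around tenfold, though support comes from few systems, so confirm the glycoside titre in triplicate before committing the remaining money.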